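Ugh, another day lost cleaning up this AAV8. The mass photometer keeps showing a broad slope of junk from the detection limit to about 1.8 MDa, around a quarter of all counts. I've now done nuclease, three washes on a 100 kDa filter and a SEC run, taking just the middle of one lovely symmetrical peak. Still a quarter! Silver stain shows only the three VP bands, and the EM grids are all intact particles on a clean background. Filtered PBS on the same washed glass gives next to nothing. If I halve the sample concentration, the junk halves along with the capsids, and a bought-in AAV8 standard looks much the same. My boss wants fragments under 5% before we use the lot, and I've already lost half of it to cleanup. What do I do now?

Stop purifying, because this is almost certainly a measurement artefact. Real fragments should have fallen with cleanup or shown on EM, and the standard does it too. AAV8 repeatedly binds and leaves bare glass, and brief contacts probably get fitted as smaller events. These need capsids, so they scale with concentration and your PBS looks clean.

Replot your existing movies with negative masses included. Look for a mirrored slope and a negative capsid peak, which marks unbinding, but don't subtract that side as a correction. Then run your lot and the standard on poly-L-lysine coated glass, with a blank, to hold the capsids still. The slope and unbinding shrinking together would support this, though fitting artefacts may persist.

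Calculate empty/full using only the capsid window, and show your boss the standard, gel and EM together. For the 5% limit, use sedimentation velocity AUC at 230 and 260 nm, or analytical SEC with fluorescence detection if you can't spare the material. If nothing sediments more slowly than the capsids, treat the slope as background.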